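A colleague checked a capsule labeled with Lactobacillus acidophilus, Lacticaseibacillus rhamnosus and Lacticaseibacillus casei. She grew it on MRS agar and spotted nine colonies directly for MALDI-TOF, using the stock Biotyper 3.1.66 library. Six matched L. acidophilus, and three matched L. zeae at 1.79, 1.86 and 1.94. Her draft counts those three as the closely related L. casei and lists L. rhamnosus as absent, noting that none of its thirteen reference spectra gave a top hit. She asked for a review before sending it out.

Test the three L. zeae isolates with an L. rhamnosus PCR before this report leaves the lab. For supplement colonies spotted directly on this library, that name at 1.7–2.0 most often belongs to L. rhamnosus. The draft may therefore have both conclusions backward.

The thirteen spectra offer less assurance than they seem to. L. rhamnosus can miss all of its own entries in a sizable minority of isolates. Similar protein profiles, uneven smears and commercial strains missing from the library may contribute, though the cause is unproven.

While setting up, look through the ranked hits and respot the three with 70% formic acid. L. casei would become a tentative favorite if it scored around 2.2, nearly level with L. zeae.

The primers must be known not to amplify L. zeae or L. casei. Run those species and L. paracasei as negative controls beside an L. rhamnosus positive control. Back up any positive with an independent assay. Sequencing 16S serves for L. rhamnosus, but is poor at telling L. casei from L. zeae. Should amplifiable DNA test negative, move to L. casei and L. paracasei assays, and finally to housekeeping gene or genome sequencing.

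Then return to the label. Its L. rhamnosus claim supports the proposed assignment, while its L. casei claim now needs separate evidence and may really refer to L. paracasei. Nine picks cannot establish absence. A 95% chance of finding a species at colony fraction p takes ln(0.05)/ln(1−p) random picks, which is 59 at 5%. Add PCR of pooled plate growth and of the capsule contents. If only the contents are positive, suspect rare or nonculturable cells.

Please leave the three names provisional until confirmation. This pattern is known from just one laboratory, and it may not survive a change of library or a switch to full protein extraction.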